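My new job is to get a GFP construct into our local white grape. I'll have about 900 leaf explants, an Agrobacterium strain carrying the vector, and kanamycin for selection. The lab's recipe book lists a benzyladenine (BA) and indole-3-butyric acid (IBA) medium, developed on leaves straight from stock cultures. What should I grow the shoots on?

That recipe won a different contest from the one I'm entering. An optimum belongs to the conditions it was found in, and needn't survive added treatments. Mine are infection and selection, which may change the hormones grape cells need, though nobody knows how. Copying the recipe could leave me with glowing callus and no shoots.

I should choose the medium on inoculated explants under kanamycin, and vary which auxin I use. In one cultivar, indole-3-acetic acid (IAA) gives transgenic shoots where extra IBA doesn't, although its best dose is uncertain.

I can afford six treatments of 150. Three get 2.5 mg/L BA with 0.3, 0.4 or 0.5 mg/L IAA, two get 0.4 IAA with 2.0 or 3.0 BA, and one gets the old recipe. I'll spread each across infection batches, hold its hormones constant from preculture until shoots form, and rank by independent GFP-positive shoots per inoculated explant.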